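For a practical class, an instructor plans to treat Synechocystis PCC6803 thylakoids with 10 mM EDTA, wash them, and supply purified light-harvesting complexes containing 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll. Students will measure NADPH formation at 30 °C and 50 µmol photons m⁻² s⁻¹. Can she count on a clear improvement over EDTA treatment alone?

**1. Will the addition work?**

Yes. In this system, removing F1 gains only about a third and leaves membranes limited by a lack of phycobilisomes. Her dose of these antennae roughly doubles their rate, about matching unstripped membranes given antennae and the uncoupler FCCP.

**2. Is 10 mM certain to be the best EDTA dose?**

It works, although whether 2.5 mM does equally well after add-back is unsettled.

**3. What should she do?**

She should keep 10 mM, let the antennae bind for 20 minutes in darkness at room temperature, pellet the membranes, and use them for the class.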